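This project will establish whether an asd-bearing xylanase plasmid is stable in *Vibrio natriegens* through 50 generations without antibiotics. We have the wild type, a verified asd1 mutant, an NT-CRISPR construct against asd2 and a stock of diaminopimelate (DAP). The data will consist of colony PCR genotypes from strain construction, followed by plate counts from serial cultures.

**Order of construction.** The xylanase plasmid will enter the asd1 mutant before asd2, the remaining isozyme gene, is deleted. We will not depend on a DAP-fed intermediate, because supplementation appears not to rescue this species, perhaps owing to poor uptake. The plasmid will express asd1 constitutively, lack the guide target and homology arms, and have an origin and marker compatible with the editing plasmid.

**Groups.** Complemented cells will be edited on salt-supplemented medium under selection for both plasmids. Empty-vector cells will be edited concurrently with DAP, as a check on the limited evidence behind this design.

**Scoring.** A mutant must lack both chromosomal genes, as shown by sequencing and PCR from outside the arms. DAP dependence will not be scored, since complementation hides it.

**Interpretation.** Deletions confined to the complemented group will suggest failed rescue. Their absence from both groups will prompt checks of editing and asd1 expression.

**Stability.** After curing the editing plasmid, we will report the plasmid-bearing fraction of colonies across 50 antibiotic-free generations.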